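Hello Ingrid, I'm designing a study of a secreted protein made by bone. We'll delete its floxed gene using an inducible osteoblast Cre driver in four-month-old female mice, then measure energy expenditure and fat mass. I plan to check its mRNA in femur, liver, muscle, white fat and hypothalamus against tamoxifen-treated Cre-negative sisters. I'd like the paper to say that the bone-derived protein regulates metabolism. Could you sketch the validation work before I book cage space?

Book room for a reporter cross as well. Your qPCR will measure loss in bone and bulk expression in four other tissues, but a metabolic phenotype could originate somewhere you haven't sampled.

My reason comes from another line. With the brown fat driver Ucp1-CreERT2, Ai9 can be recombined in a small proportion of choroid plexus cells, and a panel of major organs and brain regions can pass over that structure entirely. It isn't settled whether floxed targets are deleted there. The observation also doesn't tell us what your osteoblast driver does, so we should look.

1. Cross the very same driver line to Ai9. Keep Cre-negative animals to assess reporter background and uninduced animals to assess recombination without tamoxifen.
2. Use four-month-old females, housed and dosed as in the main study.
3. Go through the organs broadly under a fluorescence stereomicroscope, including the choroid plexus. This is the step to be thorough about, because inspecting only your five tissues would repeat the panel's omissions.
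4. Section positive sites, estimate the share of labelled cells, and name every site outside bone in the paper.
5. Set up genomic PCR for your gene's recombined allele. Mix recombined DNA into unrecombined DNA and confirm detection below that labelled share.
6. Test each extra site from several treated Cre-positive and Cre-negative floxed sisters. Take these samples before cutting out the femurs, using clean tools, so that bone DNA doesn't carry over.

The survey is a reasonable way to find candidates, though it hasn't been demonstrated to beat qPCR, so keep your panel.

If the PCR is negative, report no detectable deletion and still describe the fluorescence. You won't be able to tell from that result whether it was background or Cre activity that spared your gene. If you find a Cre-dependent product, report the deletion and ask whether the protein is made or needed there. Where that could account for the metabolic change, repeat the key measurement with an independent bone driver before calling the effect bone-derived.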